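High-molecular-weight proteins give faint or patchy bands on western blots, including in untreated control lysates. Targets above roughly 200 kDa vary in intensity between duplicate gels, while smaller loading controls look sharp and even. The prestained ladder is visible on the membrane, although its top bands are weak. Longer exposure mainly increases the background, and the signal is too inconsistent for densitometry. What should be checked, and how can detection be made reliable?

Incomplete transfer is the most likely cause, given the weak upper ladder bands. To confirm it, stain the gel with Coomassie after transfer and the membrane with Ponceau. Large proteins left in the resolving gel indicate poor transfer, blank spots on the membrane indicate poor contact, and material stuck in the wells suggests aggregation.

Use a 3 to 8% Tris-acetate gel or a 6% Tris-glycine gel, and wet transfer to methanol-activated 0.45 µm PVDF at 30 V for 16 hours at 4 °C. For Tris-glycine transfer buffer, reduce methanol to 10% and add 0.05% SDS to help large proteins leave the gel. If only a rapid semi-dry system is available, use its high-molecular-weight programme. Roll out bubbles and replace flattened sponges, because a loose sandwich often causes patchiness.

For aggregation, heat samples at 70 °C for 10 minutes with fresh reducing agent instead of boiling. If transfer is good but the target smears downwards, prepare fresh lysate on ice with protease inhibitors.

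Before densitometry, run 5 to 40 µg of lysate on duplicate gels to establish a reproducible linear range. Normalise to total protein in the upper part of the lane, since small loading controls transfer differently.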